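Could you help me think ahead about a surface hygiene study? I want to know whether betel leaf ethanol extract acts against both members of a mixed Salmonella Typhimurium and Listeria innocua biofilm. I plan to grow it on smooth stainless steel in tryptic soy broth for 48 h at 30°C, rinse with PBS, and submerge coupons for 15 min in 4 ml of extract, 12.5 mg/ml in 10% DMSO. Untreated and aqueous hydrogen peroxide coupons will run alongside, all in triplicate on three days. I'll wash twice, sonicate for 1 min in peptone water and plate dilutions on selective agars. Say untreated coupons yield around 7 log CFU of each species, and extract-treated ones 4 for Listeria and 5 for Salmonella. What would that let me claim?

The final count represents cells that stayed on the steel, came off during sonication and then formed colonies on selective agar. Losses along that route matter only if they differ between treated and untreated coupons.

The first opportunity is the soak, where DMSO might kill or loosen cells independently of the extract. To explain the result, it would have to remove about 99% of Salmonella and 99.9% of Listeria. Both generally tolerate brief exposure to 10% DMSO, and its likely effect over 15 minutes is roughly a few tenths of a log at most. A vehicle coupon would document this, but the solvent is not a credible explanation for losses this large.

Next, living cells could leave in the discarded extract and washes. Provided untreated coupons receive an equivalent soak and washing, any extra release is a treatment effect, although it cannot be distinguished from killing. Extract travelling onward with the remaining cells is heavily diluted by two washes, the peptone water and the dilution series, so continued inhibition on the plates is unlikely.

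Finally, cells injured by the extract's phenolics may be alive yet fail on selective agar. This could plausibly add roughly several tenths of a log to a log to the apparent reduction, but would have to reach two to three logs to account for all of it. Even then, the injury would show activity. Recovery on nonselective agar before a selective overlay would refine the estimate.

The results would support the claim that the extract acts against both members of this biofilm: 12.5 mg/ml in 10% DMSO for 15 minutes reduced recoverable counts by about 3 logs for L. innocua and 2 logs for S. Typhimurium. These should be reported as reductions on selective media, without equating them with kill or eradication, since about 10,000 and 100,000 CFU respectively remain.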